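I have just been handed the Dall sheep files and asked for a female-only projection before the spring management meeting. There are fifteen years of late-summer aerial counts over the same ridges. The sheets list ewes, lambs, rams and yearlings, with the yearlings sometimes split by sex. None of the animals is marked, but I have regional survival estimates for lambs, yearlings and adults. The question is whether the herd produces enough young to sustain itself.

A quick lambs-per-ewe figure applied to breeders would probably predict too few lambs and could make a stable herd appear to shrink. Those “ewes” may include yearlings of both sexes, in a different proportion each year. I can look for signs by comparing yearling females with half the preceding lamb count times survival, but I cannot reassign individuals.

So I will use R = lambs / (ewes + every yearling, sexed or not), which mislabeling cannot shift. My model must then multiply R by that same collection of animals. With A adult and Y yearling females at that census, daughters equal 0.5 × R × (A + 2Y). The second Y stands in for young males. Neither Y is breeding.

Writing stage survivals as SL, SY and SA, I get a top row of 0.5 × R × [2SL, SY, SA], with next summer's R, since today's lambs will be that survey's yearlings.

Suppose there were 160 ewes, 20 yearlings per sex and 70 lambs. R would be 0.35, and 0.35 × (160 + 40) restores all 70. I am assuming equal encounters with both yearling sexes, and overlooked lambs stay overlooked.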